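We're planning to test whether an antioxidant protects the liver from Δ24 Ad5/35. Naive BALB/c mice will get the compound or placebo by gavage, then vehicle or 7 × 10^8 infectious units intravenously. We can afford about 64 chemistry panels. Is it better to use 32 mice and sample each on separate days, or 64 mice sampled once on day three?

The larger design stakes everything on one moment, while the damage you hope to prevent has two possible origins with different delays. Protection is visible only while unprotected controls are showing injury, however large the groups.

Although this virus tends to spare the Kupffer cells that harsher capsids kill, ALT can still rise moderately early on, probably as a capsid effect, and be normal by day three. A useful compound would then look inert. Conversely, early sampling alone would overlook the later, sometimes severe injury linked to viral gene expression.

Use 32 mice, and bleed every group at about 12 hours and at 48–72 hours for ALT, AST and LDH. You need both before calling the liver protected. Published time courses are inconsistent, so first run a small pilot of virus against vehicle at 6, 12, 24, 48 and 72 hours, and use it to place your early and late bleeds.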